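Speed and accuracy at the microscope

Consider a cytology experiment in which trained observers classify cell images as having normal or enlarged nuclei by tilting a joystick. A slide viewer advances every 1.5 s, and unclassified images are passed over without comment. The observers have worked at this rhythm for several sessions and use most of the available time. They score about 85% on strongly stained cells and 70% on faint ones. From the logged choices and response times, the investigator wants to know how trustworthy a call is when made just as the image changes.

Estimate accuracy at 1.5 s itself, using a curve that is free to keep falling. For each observer and stain, fit the individual calls with

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0),

where p is the probability of a correct call and RT is response time. The constraint b1 ≥ 0 allows for hasty guesses, and the breakpoint a is the grid value giving the smallest squared error. Substitute RT = 1.5 and report the mean across observers with its confidence interval.

The likely answer is close to a coin toss, even for strong staining. A predictable time limit needs no penalty to make observers content with ever weaker evidence. They answer almost every image, and accuracy declines gradually after an early peak. Truncating a fixed-bound diffusion model misses this adjustment and can put the endpoint about 20 points too high. Averaging the slowest calls also flatters it, because most precede the limit.

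Next, count unclassified images for each observer and stain. The telling combination is a steep decline, a near-chance finish and very few omissions. Variable drift, meaning evidence quality that differs between trials, explains a decline but cannot bring it near chance without excessive omissions.

Then fit two models, both with variable drift. One has fixed bounds. The other adds a common, increasing urgency signal to the two accumulators, effectively collapsing the bounds. Let the data determine that signal's offset and shape. Compare BIC, but also compare predicted with observed omissions and late accuracy, to which the likelihood is fairly insensitive.

Because the endpoint involves extrapolation, make sure the RT tail is smooth and the regression does not falsely reach chance on data simulated with fixed bounds.

The evidence, drawn from practised adults judging motion, is mixed between laboratories, so run these checks before applying it to cells. Do not presume the same endpoint for limits that are unfamiliar, under a second, very generous or often missed.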